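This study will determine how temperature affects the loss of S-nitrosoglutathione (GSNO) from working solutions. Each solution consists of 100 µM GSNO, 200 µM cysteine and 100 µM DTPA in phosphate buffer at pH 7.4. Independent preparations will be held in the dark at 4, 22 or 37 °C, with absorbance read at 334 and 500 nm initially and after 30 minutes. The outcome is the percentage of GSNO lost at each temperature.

**Choice of measurement.** Late readings can understate GSNO loss when a thiol is combined with selenite, particularly at about 10 µM selenite or more. Secondary products then raise the absorbance after its initial fall, and extent has to be judged from the time-course minimum and spectra. These solutions contain no selenite, so that source of interference is absent. The planned initial and final readings will be used.

**Calculation.** After blanking against buffer, we will define A = A334 − A500. Percent loss for each preparation will be 100 × (A_initial − A_30min)/A_initial.

**Comparison.** We will report the mean loss and its 95% confidence interval at each temperature, along with differences from the 4 °C condition. Each independently prepared solution will count as one replicate.

**Precision.** Only minor loss is expected over half an hour with DTPA present. Because the initial absorbance will be near 0.09 in a 1 cm cuvette, an error of 0.001 represents about one percentage point. Repeat readings will establish precision, and smaller changes will be reported as unresolved.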